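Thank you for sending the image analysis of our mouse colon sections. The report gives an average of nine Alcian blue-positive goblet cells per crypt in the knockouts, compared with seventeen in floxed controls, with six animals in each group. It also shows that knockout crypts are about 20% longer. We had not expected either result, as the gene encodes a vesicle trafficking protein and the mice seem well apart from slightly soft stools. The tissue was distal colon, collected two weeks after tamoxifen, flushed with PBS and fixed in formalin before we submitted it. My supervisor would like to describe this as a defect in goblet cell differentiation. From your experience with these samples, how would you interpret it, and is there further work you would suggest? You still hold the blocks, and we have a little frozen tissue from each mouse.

I would describe this as fewer Alcian blue-positive cells per crypt for now. The stain detects stored acidic mucin, so goblet cells that package it poorly or release it too readily go uncounted. With a trafficking gene, that is my leading explanation, ahead of a differentiation defect or depletion through mild inflammation.

I suggest the following, in order:

1. Recut the blocks for MUC2 immunostaining, using an antibody that recognizes the precursor, and Spdef in situ hybridization to identify the lineage independently of granules. Count positives per 100 epithelial nuclei, since crypt lengths differ. Normal numbers with little mucin would indicate a production, storage or secretion defect.
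2. Run qPCR on the frozen tissue for Atoh1, Spdef, Klf4 and Muc2, and confirm the deletion. Lower transcription factor expression together with fewer lineage-positive cells would support your supervisor's interpretation.
3. Add H&E, Ki67 and cleaved caspase-3, since longer crypts and soft stools could reflect injury and regeneration. Combined Alcian blue/PAS would also reveal a shift toward neutral mucins.

If these are inconclusive, collect another cohort about five days after tamoxifen to see which change comes first. Fix an unflushed, pellet-containing segment in methacarn, because flushing and formalin preserve the mucus layer poorly, and save a piece in glutaraldehyde for electron microscopy of the granules.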